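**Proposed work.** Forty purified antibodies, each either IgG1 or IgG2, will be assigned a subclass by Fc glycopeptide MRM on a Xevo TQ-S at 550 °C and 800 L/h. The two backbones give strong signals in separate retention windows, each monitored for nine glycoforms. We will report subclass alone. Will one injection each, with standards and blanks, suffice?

**Colleague's comments.** Fragile molecules are being processed before identification, which can convert them into related species. Phospholipase digestion, for instance, can unexpectedly cost a lipid its phosphate, probably through phosphatase contamination.

This source may well remove sialic acids. Glycoform percentages would then be distorted, even with a flat cone ramp, and would call for optimizing desolvation temperature, gas flow and capillary voltage together against a fragmentation readout.

That error matters only when the answer depends on which glycan is attached. Losing sugar after the column changes neither backbone nor retention window, so it cannot change the subclass. Keep the settings and inject each sample once, as proposed.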